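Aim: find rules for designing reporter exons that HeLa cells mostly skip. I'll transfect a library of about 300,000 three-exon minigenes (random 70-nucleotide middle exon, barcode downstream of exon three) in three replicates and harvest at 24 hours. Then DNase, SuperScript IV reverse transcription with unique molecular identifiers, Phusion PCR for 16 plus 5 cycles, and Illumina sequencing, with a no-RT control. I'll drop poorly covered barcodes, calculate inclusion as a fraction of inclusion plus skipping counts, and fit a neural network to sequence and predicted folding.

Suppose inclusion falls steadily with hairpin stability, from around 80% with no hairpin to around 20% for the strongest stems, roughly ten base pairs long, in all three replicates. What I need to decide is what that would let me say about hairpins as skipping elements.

The main technical concern is that only included transcripts carry the hairpin, so poor copying through it would resemble skipping. A fall from 80% to 20% changes the inclusion-to-skipping odds from 4 to 0.25. To explain that, hairpin-bearing molecules would have to be recovered about sixteen times less efficiently. SuperScript IV at its usual 50–55 °C should read through most ten-base-pair stems, and such stems are a small obstacle to Phusion. Unique molecular identifiers further reduce amplification bias, although they cannot recover failed cDNAs. Modest undercounting is possible, but a loss of about 94% is unlikely. Any general advantage of the shorter, skipped product would shift all constructs without creating this trend.

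A second concern is that stable stems are GC-rich and may carry particular regulatory motifs, so folding could be a proxy for sequence. With 300,000 random exons, however, many unrelated sequences form stems, and exons of similar composition and motif content can be compared. GC richness alone is also a poor explanation, since it does not generally favour skipping. A trend that persists across these comparisons points to pairing itself, which plausibly hides enhancers or nearby splice sites from factors that bind single-stranded RNA.

The result would therefore support stable hairpins as real, graded skipping elements in this reporter in HeLa cells, and as a usable design rule. The strongest stems should give mostly skipped exons, averaging around 20% inclusion, with variation according to position and the sequence they hide. It would not establish the mechanism or guarantee the same effect in other genes. For the final designs, disrupting a few stems and restoring them with compensatory mutations would confirm that pairing is responsible, with inclusion expected to rise and then fall again.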